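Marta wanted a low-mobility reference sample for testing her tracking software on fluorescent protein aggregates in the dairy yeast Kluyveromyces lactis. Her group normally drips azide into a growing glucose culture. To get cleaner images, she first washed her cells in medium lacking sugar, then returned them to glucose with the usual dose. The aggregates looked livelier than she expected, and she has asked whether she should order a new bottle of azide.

Marta should test her wash before blaming the bottle. In Saccharomyces, washing beforehand roughly halves azide's slowing effect, perhaps because the cytosol acidifies less. Whether her yeast and aggregates behave likewise needs checking. She should divide one culture, dose half directly, and give the other half the same stock after washing, keeping untreated and washed-then-refed controls. After 30 minutes, she should compare diffusion relative to untreated cells, along with ATP, cytosolic pH and volume. Whichever route she adopts must then stay fixed, because concentration alone does not define her reference sample.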